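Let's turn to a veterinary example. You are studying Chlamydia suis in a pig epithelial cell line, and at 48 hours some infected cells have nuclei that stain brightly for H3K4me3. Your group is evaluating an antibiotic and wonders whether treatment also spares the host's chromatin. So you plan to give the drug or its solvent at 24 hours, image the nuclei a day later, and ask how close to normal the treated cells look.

Put the antibiotic into the medium the cells already have, and leave some infected wells completely alone. Take out about 100 microliters, stir in your stock, give it back and rock the plate. Do the same with solvent. Add a fourth group that just gets fresh medium, and run uninfected partners for everything.

Why not simply feed everybody, with or without drug? Because with Chlamydia trachomatis in HeLa cells, feeding at that hour itself dampens the later hypermethylation. Your comparison would be fair, but your control would already be partway toward normal, and you wouldn't know it.

Does that carry over to pig cells and this species? We can't assume so, and your plate will tell you. Confirm the bright nuclei in the wells you left alone. If the fed wells are dimmer, feeding costs you signal. If the solvent wells stay bright, your dosing preserved it. Now judge the antibiotic against solvent, and measure the inclusions as well, because fewer bacteria can mean less methylation without any direct action on chromatin.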